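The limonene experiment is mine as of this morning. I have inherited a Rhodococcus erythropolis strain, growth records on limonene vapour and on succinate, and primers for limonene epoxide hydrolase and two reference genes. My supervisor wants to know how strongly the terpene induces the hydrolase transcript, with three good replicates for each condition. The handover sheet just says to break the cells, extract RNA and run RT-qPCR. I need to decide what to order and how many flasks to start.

Breaking the cells is the part that needs thought. My instinct with a waxy organism is to use steel beads, but I would lose most samples to poor recovery or degradation. Lysozyme will do the job if I am generous with it. Extracellular polymers may soak up smaller doses, although that is only a guess.

So I need 4 mg of enzyme per sample, as 100 µL at 40 mg/mL, for about 10 mg of well-drained cells. The tubes get an hour at 37 °C with no SDS. I must also order a silica column kit and add its lysis buffer straight afterwards, since using our TRIzol would probably waste the digests. DNase and controls without reverse transcriptase will cover DNA carryover.

I will rehearse on both substrates and count the preparations with clean rRNA bands. If around nine in ten pass, four flasks per condition will do. At eight in ten, I will start five.

I cannot say what transcripts do during that hour. If induction looks slight, I will compare against cells stabilized at harvest before reporting it.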